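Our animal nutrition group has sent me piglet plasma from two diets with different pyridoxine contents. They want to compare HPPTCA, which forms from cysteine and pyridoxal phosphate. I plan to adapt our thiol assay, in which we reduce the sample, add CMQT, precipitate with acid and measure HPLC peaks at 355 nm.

The HPPTCA peak arises when leftover CMQT slowly labels the compound after acidification. It builds for about five hours at room temperature and then persists for at least 48, while cysteine hardly shifts. Chilling and injecting promptly would therefore hide much of it. I will give both samples and calibrators five hours on the bench, still acidic and containing excess label, before spinning and injecting. That timing comes from one laboratory and may differ in piglet plasma, so I will first locate the plateau by injecting one preparation hourly and again tomorrow.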